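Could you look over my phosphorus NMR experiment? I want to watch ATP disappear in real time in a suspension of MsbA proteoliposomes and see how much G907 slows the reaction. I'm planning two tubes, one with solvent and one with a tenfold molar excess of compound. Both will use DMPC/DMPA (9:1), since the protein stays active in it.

Those tubes may look alike, because lipids that support MsbA can still hide its inhibition. Expect to need about 300-fold G907 for a substantial effect in yours, although tenfold slows hydrolysis in POPE/POPG (4:1).

Prepare both mixtures, and measure initial rates with solvent and with 10-, 100- and 300-fold compound. Keep the lipid-to-protein ratio, temperature and preincubation equal. If neither slows, check your compound and assay. If both slow at a low dose, keep your lipids. If POPE/POPG responds to much less, as it should, record your time courses there.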